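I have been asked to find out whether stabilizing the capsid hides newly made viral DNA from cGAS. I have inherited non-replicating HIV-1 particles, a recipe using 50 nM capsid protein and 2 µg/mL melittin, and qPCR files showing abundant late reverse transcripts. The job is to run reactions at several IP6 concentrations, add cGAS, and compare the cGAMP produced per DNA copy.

My comparison requires IP6 to control core stability, and abundant DNA doesn't establish that. Below roughly 2.5 µg/mL melittin, cores may work without added IP6, perhaps sheltered by residual membrane. That evidence is slim, so I'll check our preparation.

I'll run 1, 2.5, 5, 10 and 20 µg/mL with and without 40 µM IP6, choosing a dose where the supplemented-to-unsupplemented late DNA ratio plateaus high and supplemented yield holds. I expect about 10. I'll also test that dose on cGAS with naked DNA, since melittin above about 25 µg/mL can inhibit sensing.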